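## When the crossover misses slow relaxation

In some reconstituted condensates, the inverse of the angular frequency where the elastic and viscous moduli (G′ and G″) cross lies nearer the faster of two fitted relaxation times. The slower time is at least five times the faster one. The inverse crossover is usually read as the network reconfiguration time, but here it understates how slowly the sample relaxes.

In a two-mode fluid, the crossover depends on the modes' viscosities. Its inverse shifts toward the fast time once the fast mode's viscosity exceeds roughly a quarter of the slow mode's. Below that ratio, it lies nearer the slow time.

The shift occurs in some disordered polymer mixtures and some mixtures with folded domains, at very different viscosities, but is absent in others of both kinds.

## Fitting both moduli

By default, fit G′ and G″ to two Maxwell components (the Burgers model). Report the slow time τ₁ with its uncertainty, the fast time τ₀, and the fast-to-slow viscosity ratio η₀/η₁. If τ₀ is indistinguishable from zero, treat that component as purely viscous.

This is a workable recipe for simple droplets at 0.5–40 Hz, though whether it better measures true reconfiguration is unproven. At other frequencies, or in aged, gel-like, many-component or cellular condensates, confirm that two modes describe the data.

To validate the total viscosity, η₀ + η₁, use bead particle tracking. Do not reject the fit on a mismatch with photobleaching recovery (FRAP) alone, because in some condensates recovery barely changes while viscosity rises over tenfold.

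## What the two times mean

The slow time likely reflects network reconfiguration as contacts break and re-form. Added salt shortens it in at least one electrostatically driven condensate, and it is reasonable to expect the same in similar ones. The fast time could reflect conformational motion, but this is unproven. The two modes could instead approximate a broader relaxation spectrum.

## Which time to report

Fit your existing data with one mode as well as two. If one suffices, or a well-constrained τ₁ matches the inverse crossover, the crossover is adequate.

If two modes fit clearly better and τ₁ is much longer than the inverse crossover, report τ₁. Should it shift when you drop the lowest one or two frequencies, or should 1/τ₁ fall below your measured angular frequencies, measure lower frequencies or report it only as an apparent time for that window.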